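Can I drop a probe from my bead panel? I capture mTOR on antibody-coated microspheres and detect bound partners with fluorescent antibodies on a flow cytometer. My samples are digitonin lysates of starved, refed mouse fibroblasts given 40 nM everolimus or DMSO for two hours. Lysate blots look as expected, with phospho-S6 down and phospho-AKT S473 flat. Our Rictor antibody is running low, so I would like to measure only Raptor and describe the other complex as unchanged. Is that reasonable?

Keep the Rictor probe, because that signal will probably drop too. Flat phospho-AKT reflects the balance of kinase activity, phosphatases and feedback in the cell. Your beads report what remains attached after lysis, and everolimus can reduce that for both partners within two hours. The mismatch also runs the other way, as sapanisertib can suppress phospho-AKT without reducing these associations.

Measure Raptor, Rictor and captured mTOR, using a noncompeting antibody for mTOR detection. Subtract the control-bead background from each median fluorescence. Divide each partner by mTOR, then divide the everolimus ratio by its matched DMSO ratio. Use four or more independent cultures, since thousands of beads from one lysate still count as one replicate.

Because you detect native proteins, a hidden epitope could look like a missing partner. Confirm any decrease by running an mTOR precipitate on a denaturing blot. That check is also useful because the evidence comes from few systems.

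If Rictor falls, call it reduced recoverable association. It would not establish that mTORC2 stopped signaling or came apart inside cells.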